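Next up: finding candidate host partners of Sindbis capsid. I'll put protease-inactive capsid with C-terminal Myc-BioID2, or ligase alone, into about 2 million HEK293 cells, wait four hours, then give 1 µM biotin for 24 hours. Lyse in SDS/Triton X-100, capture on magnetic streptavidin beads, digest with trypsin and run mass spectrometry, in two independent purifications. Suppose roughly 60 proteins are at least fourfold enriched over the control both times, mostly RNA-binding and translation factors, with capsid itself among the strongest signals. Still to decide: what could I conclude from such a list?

BioID2 biotinylates proteins within roughly 10 nm, so the list records what came near the fusion during the 24 hours of labelling. Detergent lysis disrupts complexes, and capture depends on the covalent biotin mark. Comparison with ligase alone discounts naturally biotinylated proteins and general bystanders, while requiring fourfold enrichment twice removes much of the noise.

Could the fusion have disrupted capsid enough to hide its partners? Strong capsid recovery and about 60 enriched proteins indicate that the fusion is expressed and the ligase works. Self-labelling does not prove native folding, but a badly misfolded bait would tend to give a list dominated by chaperones and degradation machinery. RNA-binding and translation factors instead fit a protein that binds RNA and associates with ribosomes. Inactivating the protease also keeps capsid from cutting off its C-terminal tag. The tag might still mask an individual contact, but that would shorten the list without invalidating the proteins on it, and I am not claiming a complete inventory.

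I can conclude that these roughly 60 proteins are reproducible candidate neighbours of Sindbis capsid in HEK293 cells, and that they place it near RNA-handling and translation machinery. They may include direct binders as well as proteins sharing a complex or an RNA with capsid, and absence from the list does not exclude an interaction. That is the candidate set I wanted, and I can rank it by enrichment and peptide support for follow-up.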